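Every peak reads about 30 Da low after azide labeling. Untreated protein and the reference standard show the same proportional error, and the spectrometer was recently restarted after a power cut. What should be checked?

Check the mass calibration first. The same proportional error in the untreated protein and the reference standard points to the instrument, and the restart is the likely cause. The labeling chemistry, including nitrogen loss from the azide, cannot explain a shift in those controls.

Confirm that the vacuum has reached its usual value and that the electronics and room temperature have settled. A time-of-flight analyzer can drift for several hours after power returns, so leave it overnight if it was fully vented. Check that the correct calibration and tune files loaded, since a restart can restore old or default ones, and that any lock mass is flowing and correctly assigned.

Then recalibrate with fresh calibrant across your m/z range, in the mode used for the samples. Run the standard, the untreated protein and the labeled protein, then repeat the standard to check for drift. On a well-calibrated high-resolution instrument, a small protein should come within about 1 Da.

If calibration fails or the error returns, send the vacuum readings and voltage readbacks to the service engineer, as a power supply may have been damaged.

You probably don't need to repeat the labeling. Existing spectra can usually be corrected against the standard from the same session, and the difference between labeled and untreated protein should already match the expected addition.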